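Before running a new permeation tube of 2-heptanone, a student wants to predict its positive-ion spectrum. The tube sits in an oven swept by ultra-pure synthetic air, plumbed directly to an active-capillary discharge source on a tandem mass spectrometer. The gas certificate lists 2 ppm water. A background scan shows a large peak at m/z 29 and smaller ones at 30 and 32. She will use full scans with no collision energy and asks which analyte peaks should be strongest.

Start with the available reagents. NO⁺ at 30 suggests an adduct at 144, and habit suggests MH⁺ at 115. However, water is scarce and the largest reagent peak is 29, probably the strong proton donor N₂H⁺.

Split its reaction into two steps. Taking the proton from nitrogen costs that molecule's proton affinity, 494 kJ/mol. Giving it to the ketone returns about 840. The surplus is 840 − 494, or about 350 kJ/mol, whereas H₃O⁺ would leave only 840 − 691, or about 150.

The larger surplus drives rearrangement and cleavage, so very little 115 survives. Because the ion that breaks is MH⁺, the products should resemble its collision-induced fragments, chiefly 45 (C₂H₅O⁺) and 55 (C₄H₇⁺). The electron-ionisation marker at 58 should be weak.

This mechanism is inferred, so she should test it. She can generate 115 in humidified gas, fragment it in argon near 20 V, and compare the spectra. She can also react 29 with CO₂ at zero collision energy. CO₂ (541 kJ/mol) takes a proton from N₂H⁺ but not HCO⁺, so protonated CO₂ at 45 supports N₂H⁺ without excluding some HCO⁺.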